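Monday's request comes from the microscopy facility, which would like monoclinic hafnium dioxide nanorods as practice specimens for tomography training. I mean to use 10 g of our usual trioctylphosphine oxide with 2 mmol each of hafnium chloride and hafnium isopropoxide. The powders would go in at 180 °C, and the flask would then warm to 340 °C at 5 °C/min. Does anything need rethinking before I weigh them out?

This schedule would be a mistake if I were after the round, 4 nm dots that diffraction identifies as tetragonal. For those, the mixed powder has to meet solvent that is already at 340 °C, because warming these same reagents slowly gives monoclinic rods. But monoclinic rods are exactly what the facility wants. The ramp supplies both the shape and the phase requested, and adding the powder hot would hand me the wrong particles. I will leave the plan alone, load at 180 °C and let the controller do its work.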